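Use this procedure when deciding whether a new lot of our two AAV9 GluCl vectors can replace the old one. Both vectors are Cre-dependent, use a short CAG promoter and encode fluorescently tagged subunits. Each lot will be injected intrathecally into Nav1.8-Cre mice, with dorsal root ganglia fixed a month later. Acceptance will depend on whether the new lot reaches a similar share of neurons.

1. Compare per-neuron anti-GFP intensity with identically imaged uninjected ganglia, saving adjacent sections RNase-free. These vectors stain weakly despite producing working channels, so a good lot could look poor.
2. Keep antibodies if positives separate clearly and counts withstand threshold changes. Otherwise use eGFP-probe RNAscope, which gives countable mRNA signal from either subunit.
3. For RNAscope, count neurons above the negative-control probe's mean plus two standard deviations, to allow for background.
4. Score injected Cre-negative mice identically, because expression can leak.
5. Accept or reject the lot using the same method for both.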